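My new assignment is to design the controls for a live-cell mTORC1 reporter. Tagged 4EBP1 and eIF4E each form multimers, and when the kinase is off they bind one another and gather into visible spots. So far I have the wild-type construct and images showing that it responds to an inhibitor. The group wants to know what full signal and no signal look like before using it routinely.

My instinct is to put alanines at T37, T46, S65 and T70 and call that permanently on. In a multivalent reporter, though, that mutant still makes more spots after mTORC1 inhibition, whether expression is low or high. It would give me too low a maximum in fed cells and make real inhibitors look like artifacts. Other regulated sites are probably responsible, but they have not been mapped.

The key decision, then, is to leave no serine or threonine in 4EBP1, changing them all to alanine. I could also swap RAIP, the docking motif at residues 13–16, for alanines, although that option has had less scrutiny.

For no signal, I will break eIF4E binding with Y54A/L59A. Spots in that line should flag aggregation that a saturated line would mask. I prefer it to four aspartates, which still respond mildly in bright cells. To see whether so many substitutions force clustering, I will also mutate just the serines and threonines outside the major four, expecting wild-type behavior.

Next comes validation against vehicle, using 50 nM Torin1 for around 12 hours. The half-time is about two hours in U2OS, but sensitivity varies by cell line, so wild type will set my final dose and timing. I will titrate an inducible promoter, bin cells by fluorescence and record the percentage with over ten spots, moving that cutoff if background requires. Three replicates of about 50 cells should do. Roughly 70–90% of inhibited wild-type cells should be positive, and my full-signal control must be equally high with or without drug.

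I will run the four-alanine mutant too. Its behavior is known from one cytosolic design in two cell lines, and results elsewhere are mixed.

For routine use, hits will need blots of endogenous phospho-S6K and phospho-4EBP1, since spots also reflect phosphatase activity. I should warn everyone that spots lasting hours after washout do not prove an artifact.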